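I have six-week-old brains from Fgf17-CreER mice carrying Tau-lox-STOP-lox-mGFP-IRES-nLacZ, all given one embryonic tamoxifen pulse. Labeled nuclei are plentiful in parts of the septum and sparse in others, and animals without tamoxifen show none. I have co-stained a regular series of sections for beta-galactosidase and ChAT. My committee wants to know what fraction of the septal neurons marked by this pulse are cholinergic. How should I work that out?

You can get the answer from the slides you already have.

Outline the septum using the same landmarks in each mouse, and sample systematically across both dense and sparse areas. Count the beta-galactosidase-positive nuclei, then use optical sections to decide which lie inside ChAT-positive cell bodies. Divide double-positive cells by all reporter-positive cells for each animal, and report the mean and spread with the pulse age. Dividing by all ChAT-positive cells would answer a different question, namely what share of the cholinergic population you labeled.

An Fgf17 fate map can need extra work when it uses ROSA26R lacZ and someone reads empty areas as receiving no neurons. That reporter appears to miss some neurons in this lineage. The evidence is qualitative and experience varies among labs, so anyone in that position should verify Cre timing and efficiency, then compare with a neuronal reporter. Your mice already carry the Tau allele one would use for that comparison. It misses progenitors, but you are counting mature neurons, so go ahead with the ordinary count.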